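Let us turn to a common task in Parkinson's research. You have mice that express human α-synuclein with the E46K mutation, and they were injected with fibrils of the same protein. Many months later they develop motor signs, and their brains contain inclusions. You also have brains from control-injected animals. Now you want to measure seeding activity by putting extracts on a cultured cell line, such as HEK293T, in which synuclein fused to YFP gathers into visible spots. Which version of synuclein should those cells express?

Most of you will say E46K, because it matches. Yet that reporter can miss these seeds entirely. The one to use is full-length α-synuclein–YFP with two mutations, E46K and A53T.

Think about where the aggregate has to survive. In a neuron it can grow for months undisturbed. In cells that divide daily, it must outpace dilution. The idea is that E46K lets the reporter adopt the right fold, while A53T supplies the speed. That mechanism has not been tested directly, and the evidence comes from one cell type, so do not assume it extends to other mutations or to patient tissue.

First, and most important, choose the reporter with both inoculum and host in mind. Here that means the double mutant. For multiple system atrophy, use wild-type or A53T, because E46K blocks those seeds. For anything unfamiliar, pilot several reporters, including the matching one with and without A53T.

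Second, validate on brain that you independently know contains aggregates. Recombinant fibrils alone will not do, because a reporter that detects them may fail once they have passed through an animal.

Third, expose the cells, wait about four days, and divide total aggregate fluorescence by the number of cells.

Fourth, compare every reporter with its own response to control brain, since baselines differ severalfold. Keep the one that best separates known positives from controls.

Fifth, question your negatives. Stain for phosphorylated synuclein and blot for insoluble total synuclein. If the tissue has aggregates and the cells show none, suspect the reporter. Remember too that a mouse without symptoms or stained inclusions can still carry seeds.

Finally, question your positives. Multiply the injected mass by the fraction of the brain loaded in a well, and divide by the well volume. That concentration should lie far below the detection limit from a fibril titration. Otherwise, you may simply be detecting what you injected.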